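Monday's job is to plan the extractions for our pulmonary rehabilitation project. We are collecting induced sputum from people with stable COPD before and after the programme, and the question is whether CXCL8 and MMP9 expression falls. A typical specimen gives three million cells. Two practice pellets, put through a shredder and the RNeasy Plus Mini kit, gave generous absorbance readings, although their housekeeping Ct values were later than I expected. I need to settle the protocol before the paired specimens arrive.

Generous readings with late Ct values can arise when part of the measured nucleic acid is not human RNA. Sputum carries bacteria, which probably stay intact in lysis buffer and so slip their DNA past the gDNA eliminator column. Shredding only thins the lysate. The spectrophotometer then counts that DNA as RNA, and each reverse transcription gets less RNA than intended.

To see whether this is happening, I will run universal bacterial primers on the practice RNA without reverse transcription. A human-gene control would miss it. A water control comes first, because polymerases themselves sometimes contain bacterial DNA.

The remedy belongs at lysis. Each specimen should be split into three portions of roughly a million cells, as bigger loads need their own validation. Each portion gets 350–600 µL of Buffer RLT Plus, with enough allowance for what the beads hold back. Then comes the change that matters: **5 minutes of vortexing with a mixture of 0.5 and 1.0 mm ceramic beads**, which releases bacterial DNA while the column can still catch it. After 1 minute at 12,000 × g, the supernatant goes onto the eliminator column, and I purify RNA from what flows through. For degraded specimens, I could use the kit's total RNA variant to keep fragments under 200 nucleotides.

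I will omit DNase. An hour is too short, a full day damages RNA, and repeated rounds push Ct values up. I will also keep this kit, because beads followed by TRIzol can still leave DNA needing repeated digestion.

Support for this procedure is thin, so I want to see the bacterial band disappear in bead-treated halves of spare specimens. For quality, I will subtract the Ct of a 75 bp human housekeeping amplicon from that of an equally efficient 400 bp amplicon on the same transcript. A wider gap signals degradation, whereas integrity numbers would be muddled by the remaining bacterial RNA.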